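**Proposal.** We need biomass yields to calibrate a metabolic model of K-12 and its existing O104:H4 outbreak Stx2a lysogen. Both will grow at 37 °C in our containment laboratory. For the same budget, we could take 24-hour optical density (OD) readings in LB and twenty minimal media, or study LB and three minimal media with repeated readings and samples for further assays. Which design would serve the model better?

**Review.** The model will treat biomass remaining as biomass produced. Those quantities diverge whenever a population contains its own agent of destruction, and if that agent responds to the surroundings, no single correction will serve across conditions.

The prophage is such an agent. Cells that it lyses would enter your calculations as nutrients inefficiently used, so the fit would exaggerate maintenance costs or invent a pathway defect. More endpoints would only supply more ambiguous numbers.

In unsupplemented LB, this lysogen can equal its parent's exponential rate, peak as stationary phase begins, and finish at roughly 10-30% of the parent's OD. Spontaneous induction is the probable explanation. Phage copies can rise thousands of times in LB yet stay level in glucose minimal medium, and a separate metabolic cost seems to exist as well. None of this should be transferred to 933W, whose lysogens can release no detectable phage without an inducer.

Take the second design. Record all 24 hours, and report doubling time, peak OD, final OD and 1 − final/peak. Use the samples for qPCR of a phage gene against a chromosomal reference, comparing the exponential starter with the final whole culture in every medium. Exclude endpoints where OD falls while that ratio climbs sharply, and calibrate on minimal-medium yields after checking that their deficits do not follow the copy increases.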